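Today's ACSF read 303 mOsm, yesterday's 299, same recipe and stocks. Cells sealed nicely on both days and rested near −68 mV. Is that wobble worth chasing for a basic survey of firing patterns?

No, that wobble is not worth chasing. A difference of 4 mOsm is just over 1%, which is about what you would expect from making the solution up to volume and from the repeatability of a bench osmometer. Both readings are normal for recording ACSF, and good seals with resting potentials near −68 mV on both days give you no reason to suspect the solution. Any effect on firing should be far smaller than the differences between cells, so pool the two days and carry on.

Keep measuring each batch, since the reading is a cheap way to catch a real mixing mistake. For your recipe, I would accept roughly 295 to 310 mOsm without adjustment. If a batch lands more than about 10 mOsm from your usual value, measure a fresh sample and check the instrument against its 290 standard. If the batch really is off, remake it, because correcting it with water or sucrose could hide a missing or doubled ingredient.

For a survey of firing patterns, your effort is better spent on keeping the recordings comparable. Hold bath temperature within about a degree, balance the bridge, and run the same current steps at about the same time after break-in, since adaptation and afterhyperpolarisations can change as the cell dialyses. It also helps to deliver the steps from a common potential, such as −70 mV, because bursting and delayed firing depend on the starting voltage.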